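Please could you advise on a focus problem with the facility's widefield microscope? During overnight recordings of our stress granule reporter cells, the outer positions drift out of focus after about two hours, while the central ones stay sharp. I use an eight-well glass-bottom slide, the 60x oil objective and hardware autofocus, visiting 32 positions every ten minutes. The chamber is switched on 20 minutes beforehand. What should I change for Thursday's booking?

The likeliest cause is the oil film thinning as the objective travels between wells, so that the autofocus loses its reflection at the outer positions. Your warm-up is also too short, which may add to the problem. For Thursday, I would make these changes:

1. Spread a thin film of oil under all the wells you will image, as well as a drop on the objective. Use oil specified for 37 °C if we have it, and check for bubbles.
2. Shorten the travel. Use adjacent wells where possible, visit them in a loop, keep fields away from the walls and reduce the stage speed to about 25 to 50% so the oil can follow.
3. Switch on the heating at least two to three hours ahead, with the objective and holder in place. Let the mounted slide settle for 30 minutes before saving positions.
4. Seat the slide flat and clip it down, since tilt can push the outer wells towards the limit of the autofocus range. Check that the objective clears the holder at both ends, and save a focus height and offset for each position.
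5. Fill the humidifier, keep the lid on and use about 300 µl per well, because the end wells tend to dry first.

Before leaving, run 15 cycles back to back, which reproduces more than two hours of travel. If focus fails on a fully warmed system, suspect the oil, and confirm by seeing whether re-oiling restores it. If it fails only with elapsed time, suspect temperature or slide movement. The autofocus log, if available, will show where the lock was lost.

Should the problem persist, use the central four wells or switch to a high-NA 40x air objective, which is usually adequate for counting stress granules.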